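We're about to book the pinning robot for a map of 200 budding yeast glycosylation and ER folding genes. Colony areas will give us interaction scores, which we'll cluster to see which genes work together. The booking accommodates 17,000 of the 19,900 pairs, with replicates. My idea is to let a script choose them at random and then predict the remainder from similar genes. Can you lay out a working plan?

The first thing to settle is how much of the map will be empty. When half or more is unmeasured, randomly scattered measurements can give poorer predictions than a random reference panel crossed against all genes. This happens in computationally masked yeast early secretory data, although the picture is inconsistent among labs. For a screen that thin, you would plan on a panel and check both designs on a comparable dense map before committing.

Your booking leaves out 2,900 pairs, or about 15%. Scattering is the sensible choice up to about 40%, and can come out ahead there, so your idea fits.

1. List the 19,900 pairs, counting each combination once and excluding self-pairs.
2. Shuffle the list and take the first 17,000. Save the random seed so that you can reproduce the selection.
3. Make the double mutants with your normal replicates and controls. Correct colony areas for plate and position effects, then score each pair against the growth expected from its two single mutants.
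4. Put the scores in a symmetric matrix. Leave unmeasured cells blank, since a zero would mean that the genes don't interact.
5. For each gene, find the genes with the most similar profiles, using partners measured for both. Predict the blank cells by linear regression on those similar genes' scores. At your coverage, expect predicted and actual values to correlate above about 0.4.
6. Treat protein interaction and coexpression features as optional. With so little missing, the improvement can be less than about a tenth.
7. Cluster the completed profiles, keeping predicted entries flagged so that readers can tell them from measurements.

Book the robot and run the random selection as planned.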